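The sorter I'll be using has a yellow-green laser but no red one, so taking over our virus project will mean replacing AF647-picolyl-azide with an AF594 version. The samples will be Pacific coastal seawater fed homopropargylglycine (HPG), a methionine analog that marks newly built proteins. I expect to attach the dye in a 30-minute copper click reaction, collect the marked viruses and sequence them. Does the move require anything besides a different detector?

It requires a decision about reaction time. With AF647 in Pacific coastal water, new viruses can blend into noise after 30 minutes. Six hours makes them brighter, brings background down and leaves DNA that can be sequenced. If AF594 behaves likewise, I could miss viruses and blame the instrument. So my first run needs four tubes.

1. I'll hold seawater with 10 µM HPG, and seawater with none, for five days under its natural light cycle and temperature.
2. I'll concentrate both on 100 kDa filters, washing with 0.02 µm-filtered phosphate-buffered saline, and halve each concentrate.
3. Using fresh reagents and argon-bubbled solutions, I'll bring each half to 250 µL with 0.5 mM CuSO₄, 2.5 mM of the ligand THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM dye. That dye concentration is borrowed from AF647.
4. One tagged and one untagged tube get 30 minutes. The other pair gets six hours. All stay shut and dark at room temperature.
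5. After identical washes, I'll counterstain nucleic acids with SYBR Gold and look for both colors by microscopy.
6. At fixed settings, I'll plot AF594 against side scatter, comparing positive counts and separation from each tube's own time-matched control. Filtering at 0.2 µm is an option for poor resolution, though it removes many giant viruses along with most cells.
7. If six hours wins, I'll lyse a small sort, copy its DNA by multiple displacement amplification and sequence it. Any need for intact genomes would mean testing damage too.

Our facility manager will ask, "How much can you trust the long reaction with this dye, and what if it doesn't help?"

I can't assume the gain carries over from AF647. If both times fail, I'll check HPG uptake in cells, reagent age and leftover dye. If 30 minutes works as well or better, it stays. If six hours separates better and delivers viral sequences, I'll switch.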